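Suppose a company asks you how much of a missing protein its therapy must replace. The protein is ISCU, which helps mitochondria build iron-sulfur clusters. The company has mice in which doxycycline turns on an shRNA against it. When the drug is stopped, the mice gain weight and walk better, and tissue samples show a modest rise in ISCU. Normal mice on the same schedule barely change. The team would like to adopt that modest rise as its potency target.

Before you accept that target, count the things that changed. A little protein came back, and an inhibitor of mitochondrial translation went away. Perhaps a little protein is enough. But perhaps the drug was hurting animals whose mitochondria were already struggling, and the target is far too low. Can the normal mice settle it? They cannot, because they never had that weakness. You would get a genotype × withdrawal interaction either way.

So you keep everyone in the main comparison on doxycycline. You randomize equally impaired mice to an empty AAV or one carrying ISCU recoded to evade the shRNA. Aim first for nearly normal levels in the affected tissues, watching for excess in the heart, and follow the mice for about twelve weeks beside a withdrawal group. If the vector works, step its dose down and relate tissue protein to benefit. That gives you a basis for the target.

I should add that this drug effect is not settled, and labs report different things. Check it by giving doxycycline to mice that lack ISCU for another reason.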